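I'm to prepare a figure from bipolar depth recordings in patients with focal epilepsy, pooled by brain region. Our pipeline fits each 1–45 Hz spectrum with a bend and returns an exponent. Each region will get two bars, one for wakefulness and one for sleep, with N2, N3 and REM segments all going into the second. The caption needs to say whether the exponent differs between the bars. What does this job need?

My first thought is about when this exponent makes a poor measure. In recordings like ours, fitted with a knee over this range, it is nearly identical in N2, N3 and REM. Someone trying to distinguish those stages would see very little in it and would want knee frequency, which falls clearly in N3.

But my figure puts all three in the same bar. The only contrast is awake against asleep, and the knee-model exponent does capture that, being higher in wakefulness. Its similarity across sleep stages even suits the pooling, since the particular mix of stages should have little influence on the sleep bar.

So the pipeline can run as it stands. It fits log10 P(f) = b − log10(k + f^χ), where b is the offset, k the knee parameter and χ the exponent. I'll take χ from every fit, summarize it by region for the two conditions, and run our usual comparison. Then I'll draw the bars and label the axis "Knee-model exponent, 1–45 Hz."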